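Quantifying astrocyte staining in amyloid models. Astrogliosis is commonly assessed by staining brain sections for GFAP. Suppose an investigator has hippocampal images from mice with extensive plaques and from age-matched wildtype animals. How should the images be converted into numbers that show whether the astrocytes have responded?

Two numbers should be taken from each thresholded image. The familiar one, total coverage, sums changes that may run in opposite directions, and in plaque-rich mice it can sink below wildtype despite clear focal astrogliosis. Clustered coverage reveals increases that this sum conceals.

Select seven or eight sections per animal, and delineate the entire hippocampus, the dentate gyrus, the cornu ammonis and its stratum lacunosum-moleculare. Subregions matter because a layer can gain coverage while the region containing it loses coverage. Threshold the 8-bit images identically across the cohort, and take each region's positive percentage as its total coverage. Then filter the same mask by object size and measure again. For 40 µm DAB sections at 10×, retain objects of 1400 µm² or more.

Published results differ between laboratories, and a lower total should never be presumed. Determine both directions in your own material, stained together and scored blind, and confirm that they hold at nearby thresholds and at half and double the cutoff. Since no new images are required, report both measures for each animal and region by default.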